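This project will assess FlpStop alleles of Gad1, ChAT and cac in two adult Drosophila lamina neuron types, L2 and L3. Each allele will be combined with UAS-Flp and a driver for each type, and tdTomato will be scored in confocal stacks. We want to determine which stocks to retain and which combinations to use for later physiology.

Each of the six pairings will be scored separately, and no allele will be rejected for darkness under a cell-specific driver alone. Labelling depends on the pairing: Gad1 and VGlut insertions leave adult Mi1 unlabelled while labelling other neurons. That result concerns Mi1 with one driver, so we will measure lamina labelling ourselves.

All genotypes will include an independent UAS-GFP. The outcome will be the proportion of green cells that are red, in several brains. Where most are red and no-Flp controls are dark, red cells will be accepted as inverted without further crosses.

Sparse or absent labelling will trigger two controls. The allele will be crossed to nSyb-GAL4 with UAS-Flp and stained 5–7 days after eclosion, an inexpensive step that has not been evaluated against alternatives. The driver will be tested with an allele known to label the same cells, and failure will prompt checks of driver, Flp and staining.

Pan-neuronal darkness will be considered inconclusive and followed by cassette PCR. If both controls label, the stock will be retained, and physiology with that pairing will require direct evidence of inversion or gene loss.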